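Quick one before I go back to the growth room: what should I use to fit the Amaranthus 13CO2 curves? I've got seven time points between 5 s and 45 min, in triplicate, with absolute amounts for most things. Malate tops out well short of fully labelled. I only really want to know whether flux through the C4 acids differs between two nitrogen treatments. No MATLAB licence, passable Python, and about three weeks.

Use lmfit in Python to fit the labelling curves directly, and compare initial rates of 13C incorporation between treatments. That should take about a week, and your question doesn't need a full flux model.

1. Correct for natural abundance with IsoCor, then convert to nmol 13C per leaf area by multiplying each isotopologue amount by its number of labelled carbons and summing. Unlabelled vacuolar malate, the likely reason for your low plateau, then drops out.

2. Fit malate, aspartate and their sum to y = A(1 − exp(−kt)), leaving A free. The initial rate is A × k. Use individual replicates, and weight them if scatter grows with the signal. Expect aspartate to carry much of the label, since Amaranthus is an NAD-ME plant.

3. Check the residuals. Late points often creep upwards as label reaches other carbon positions and slower pools. If so, add a linear term and include it in the initial slope, or fit only the first couple of minutes. Seven times will rarely support two free exponentials.

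4. Fit both treatments together, with the ratio of their initial rates as a parameter, and report its 95% profile confidence interval. With triplicates, a 10 to 20% difference could easily go undetected.

5. Compare the summed rate with net assimilation, if you have it. It should be similar or somewhat higher. A much lower value suggests slow gas switching or missed early kinetics.

Before fitting, see whether you have at least two or three points on the initial rise. If not, report the 5 s incorporation as a lower bound, and add 10 and 15 s samples if you can. Compare rates rather than k alone, because nitrogen can change the aspartate pool without changing flux. Exchange through oxaloacetate also labels both acids, so their sum is more trustworthy than the split.

If a reviewer later wants network fluxes, FreeFlux handles isotopically nonstationary analysis in Python without MATLAB.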